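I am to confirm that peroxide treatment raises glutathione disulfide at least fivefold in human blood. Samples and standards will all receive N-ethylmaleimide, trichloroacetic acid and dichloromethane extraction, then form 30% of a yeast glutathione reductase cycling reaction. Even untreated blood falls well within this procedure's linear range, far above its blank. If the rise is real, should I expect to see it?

So much processed sample in an enzyme reaction makes me think of fellow travellers that dampen detection, like the faecal substances that hide cat parasites from PCR. Dichloromethane extraction does cost about half the cycling rate, probably through solvent left in the water. For faint signals, three five-volume octanol extractions would be the answer.

To mislead me, though, the slowing would have to affect my tubes unequally or bury a signal in the blank. Every tube is extracted alike, so the factor cancels when I divide by the calibration slope, and even my lowest samples have signal to spare. A fivefold rise will still read as fivefold. I will keep the dichloromethane and run the comparison as written.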